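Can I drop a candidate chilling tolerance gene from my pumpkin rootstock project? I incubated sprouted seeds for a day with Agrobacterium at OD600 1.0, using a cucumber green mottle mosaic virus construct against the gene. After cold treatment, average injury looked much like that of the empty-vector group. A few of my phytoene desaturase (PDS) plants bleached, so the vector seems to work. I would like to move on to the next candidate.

Keep the gene for now, because most of your plants may never have been silenced. For day-long seed exposure, OD600 1.0 can be much too dense, reducing the silenced fraction severalfold. If only a quarter respond, the group average shows only about a quarter of the real effect.

Grow fresh cultures with antibiotics at 28°C for roughly 24 hours. Resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, and aim for OD600 0.4. For a 50 mL bath, the millilitres of stock required are 20 divided by its OD600. Soak germinated seeds for one day and plant them, without adding vacuum or other harsh steps.

Pumpkin can be silenced at 0.4, but its best density is unsettled. Try replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, tracking survival, and pick the highest return of usable PDS-bleached seedlings per treated seed. Include empty vector at every level, since heavy inoculation can also make leaves pale.

Then repeat the cold treatment, verifying target knockdown by RT-qPCR in the tissue you assess. Only then does unchanged injury count against your candidate.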